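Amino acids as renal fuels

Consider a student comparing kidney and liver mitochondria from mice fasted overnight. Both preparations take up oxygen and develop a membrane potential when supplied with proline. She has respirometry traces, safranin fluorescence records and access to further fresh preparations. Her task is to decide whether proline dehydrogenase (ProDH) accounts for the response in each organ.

The decision that matters most is the choice of inhibitor. S-5-oxo seems the natural candidate, being billed as the successor to tetrahydro-2-furoic acid (THFA). Its action, however, varies with the tissue. At 10 mM it lowers proline respiration in mouse liver mitochondria and has practically no effect on that of kidney. THFA is effective in both. Using S-5-oxo alone, the student could wrongly infer a separate renal pathway.

She should first record respiration on 5 mM proline with 2 mM ADP. Glutamate and malate are omitted because they mask the response, and succinate because it acts synergistically. She then tests 2, 5 and 10 mM THFA at constant proline, since substrate competes with inhibitor. Liver serves as the positive control for any S-5-oxo run.

Next she verifies enzyme inhibition, comparing compounds at matched doses against an uninhibited tube. Each reaction contains 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4. After 30 minutes at 25 °C, it receives half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Absorbance is read 30 minutes later against a blank lacking proline:

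Product (mM) = A440 / (2.58 × path length in cm).

Finally, polarization on proline should persist with rotenone and atpenin A5 but vanish with myxothiazol. If it is also THFA-sensitive, it is assigned to ProDH regardless of S-5-oxo. To examine ATP synthesis, she adds oligomycin after ADP, rotenone and proline. A rise in potential shows forward synthase operation, and a fall shows reversal. Proline's benefit should disappear with THFA and should not be imitated by extra glutamate.

The tissue difference is unexplained and rests on one laboratory's work. Lower proline or longer exposure might uncover renal inhibition by S-5-oxo, which she can test directly.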